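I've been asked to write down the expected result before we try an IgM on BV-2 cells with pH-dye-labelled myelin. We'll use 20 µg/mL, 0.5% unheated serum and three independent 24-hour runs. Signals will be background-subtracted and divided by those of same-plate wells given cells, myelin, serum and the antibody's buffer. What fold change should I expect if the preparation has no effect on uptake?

A fold change has a null value of 1 only if the reference leaves the process undisturbed. This assay can break that rule: isotype-control IgM can pull the 24-hour signal down, so that an inactive antibody divided by it scores above 1.

For that to happen, there must be control IgM in the reference wells. Mine contain none. They differ from the test wells only in lacking the antibody, so they measure basal uptake directly.

I'll write down 1, give or take experimental scatter, and use the planned analysis. A confidence interval wholly above 1, calculated from the three log ratios, would mean that this preparation increases uptake.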